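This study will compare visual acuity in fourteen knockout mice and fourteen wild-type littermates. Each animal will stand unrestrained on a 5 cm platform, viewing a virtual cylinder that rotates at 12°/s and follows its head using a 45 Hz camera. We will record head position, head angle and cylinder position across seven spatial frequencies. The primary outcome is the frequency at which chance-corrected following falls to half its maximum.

These recordings arise from mouse and display responding to each other. Fast recentering can mimic looming, causing a startle that moves the cylinder and renews itself, potentially depressing measured acuity.

We will therefore deliberately slow the center by averaging the last 30 head positions. Rotation and scored angles will bypass this average. Because no optimum is established, we will inspect live pilot sessions for reciprocal shifts and jerks, lengthening the window until they cease. Both genotypes will then be tested with that single setting.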